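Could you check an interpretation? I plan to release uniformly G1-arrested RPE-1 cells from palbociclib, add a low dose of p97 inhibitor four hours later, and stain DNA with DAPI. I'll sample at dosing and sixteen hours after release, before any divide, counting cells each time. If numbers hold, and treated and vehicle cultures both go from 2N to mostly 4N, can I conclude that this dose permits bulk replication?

Matching distributions can conceal different rates when departures offset arrivals. At repaired yeast DNA breaks, a mark on new histones stays flat despite deposition, probably because it is rapidly erased. In asynchronous human cultures, six hours of p97 inhibition appears to stop all phases together, so one must prelabel with EdU to see whether anything advances.

That ambiguity requires a population whose profile looks the same whether it moves or stands still. Yours starts entirely at 2N. Stalled cells would remain short of 4N, and there is no earlier G2 population to be mistaken for new arrivals.

So yes, that result would show that most cells replicated the bulk of their DNA in the drug. Gate single cells and compare the 4N fractions as planned.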